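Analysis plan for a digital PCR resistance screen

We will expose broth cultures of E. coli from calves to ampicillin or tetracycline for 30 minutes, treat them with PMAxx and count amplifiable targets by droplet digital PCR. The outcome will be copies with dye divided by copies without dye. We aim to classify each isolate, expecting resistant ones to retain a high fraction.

Ampicillin samples will receive dye alone, because Gram-negative enhancer makes resistant cells appear susceptible. Tetracycline samples will receive dye plus 1× enhancer, because susceptible cells otherwise appear resistant. These errors, known in particular E. coli strains, precede amplification, so digital counting would inherit them.

Live and heat-killed controls cannot reveal either error. Every run will therefore also include drug-exposed resistant and susceptible strains, which must retain and lose signal respectively. Failed runs will be recorded as indeterminate, repeated and confirmed by broth microdilution. Calls from passing runs will be reported as presumptive.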